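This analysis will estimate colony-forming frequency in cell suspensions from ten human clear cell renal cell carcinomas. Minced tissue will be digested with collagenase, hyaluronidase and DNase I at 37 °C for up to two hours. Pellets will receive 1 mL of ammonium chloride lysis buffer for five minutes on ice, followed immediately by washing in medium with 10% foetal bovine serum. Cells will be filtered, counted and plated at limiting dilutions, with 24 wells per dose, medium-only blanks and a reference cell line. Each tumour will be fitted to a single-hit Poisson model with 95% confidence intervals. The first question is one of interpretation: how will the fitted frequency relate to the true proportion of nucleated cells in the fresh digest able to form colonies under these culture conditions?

Because your reference population is the fresh digest, damage or selection during digestion is already part of the baseline. It would matter for extrapolating to the intact tumour, but bias here must arise in the later steps.

Ammonium chloride could in principle injure tumour cells that are then counted but never grow. To halve the estimate, it would have to disable half the colony formers. Five minutes on ice followed by immediate washing is very unlikely to do that. Red cells lyse readily because their abundant anion exchanger and carbonic anhydrase drive rapid salt and water entry, whereas nucleated cells generally undergo a reversible pH and volume disturbance.

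The denominator also deserves a thought, because these tumours are vascular and a brief cold lysis may leave some red cells. Counting those would lower the frequency, while counting only viable cells would raise it relative to all nucleated cells, by 1.25-fold at 80% viability. A nuclear stain with a viability dye handles both. Selective loss of lipid-rich cells during spinning is also possible, but most intact tumour cells should pellet, and modest losses would sit within confidence intervals of roughly 1.5-fold either way.

I would expect the fitted frequency to approximate the true colony-forming proportion in each digest, given a single-cell suspension, nucleated-cell counts and an adequate single-hit fit. No correction for the lysis step is warranted. It describes all nucleated cells under these culture conditions, including leukocytes and stroma, so it is not the frequency among malignant cells alone.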